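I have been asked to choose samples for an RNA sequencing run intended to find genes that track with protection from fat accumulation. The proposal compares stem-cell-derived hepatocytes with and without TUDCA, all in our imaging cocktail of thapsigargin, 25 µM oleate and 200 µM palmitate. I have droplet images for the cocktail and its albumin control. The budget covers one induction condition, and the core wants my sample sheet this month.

I must titrate palmitate before committing any libraries. At 200 µM, TUDCA may leave lipid untouched, and I would have no protection to profile. I will image 0, 50, 100 and 200 µM with oleate unchanged, crossing each with thapsigargin and TUDCA pretreatment. Subtracting the matched fatty-acid-only value will tell me how much lipid thapsigargin contributes, which albumin wells cannot do. Dividing TUDCA's decrease by that increment gives the fraction rescued. I will sequence the lowest load with a clear increment, once rescue there has repeated.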